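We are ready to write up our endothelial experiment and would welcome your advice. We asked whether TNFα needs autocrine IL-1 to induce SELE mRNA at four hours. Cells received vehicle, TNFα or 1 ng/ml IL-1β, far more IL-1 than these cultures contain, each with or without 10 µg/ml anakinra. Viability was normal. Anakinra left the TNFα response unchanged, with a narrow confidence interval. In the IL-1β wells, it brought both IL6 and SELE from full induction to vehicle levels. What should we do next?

Most people would compare TNFα with and without anakinra and conclude that the IL-1 receptor is dispensable. Here that reading is right.

It becomes unsafe when an antagonist has been checked only on some other transcript. The gene of interest may saturate at a much lower ligand dose, and whatever signaling escapes can then keep it fully on. Your IL-1β wells settle this, because SELE itself returned to vehicle levels against a challenge exceeding what the cultures could plausibly supply. You have no need for further titration.

Go ahead with the ordinary analysis. Calculate the difference in normalized SELE Ct values between TNFα alone and TNFα plus anakinra, paired by independent culture, and report it as a fold change with its confidence interval. Show all six conditions in one panel and mention viability. Then state that TNFα induction of SELE did not require IL-1 receptor signaling at four hours in these cells. Keep the claim to that receptor and time point, since anakinra does not test intracellular actions of IL-1.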